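# Let planning noise vary during visuomotor adaptation

Two-rate models of adaptation usually assume constant planning and execution noise. Yet residual variance rises during training, slowly under a gradual rotation and quickly under an abrupt one. At abrupt onset, group-mean lag-one autocovariance rises too. Constant-noise models miss these changes, and scaling fast planning noise with the fast state fits better.

Compared with that scaled model, a constant-noise fit with equal fast and slow planning variances gives about 50% more execution variance and less fast planning variance. The equality constraint accounts for much of the planning gap. When noise truly scales with the fast state, this constant-noise fit overestimates execution variance and underestimates fast planning variance.

The autocovariance rise favors planning noise, which carries into the next trial, over execution noise, which provokes an opposite correction. Whether planning noise grows with the fast state or with recent error isn't established, because both are large early in training. Either way, let planning noise vary.

1. **Add one scaling parameter, κ.** Keep a shared constant planning variance, s², and set fast planning variance on each trial to s² + κ²(m² + P). Here m and P are the fast state's mean and variance, propagated from the model and perturbation schedule alone. Do not use filter estimates conditioned on observed movements. This addition improves AIC and, when the scaling is correct, cuts execution variance estimation error by roughly 40%, though planning variance remains underestimated.

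2. **Start with a generalized Kalman filter for the likelihood.** Let execution noise enter both the output and the state update. This is workable, though an advantage over standard Kalman fits isn't established. Check that it matches the likelihood computed from the full output covariance matrix. If you fit the fraction of execution noise that the learner discounts, interpret it only at group level, because individual estimates are unreliable.

3. **Compare residual time courses alongside AIC.** Compute variance and lag-one autocovariance in 21-trial moving windows, average across participants, and overlay each model's predictions. AIC does not clearly separate scaled planning noise from error-dependent execution noise, but their autocovariance predictions at abrupt onset go in opposite directions.

The effect holds in healthy adults pointing under 45° rotations with continuous cursor feedback. It isn't established for other rotation sizes, endpoint-only feedback, force fields, saccades or patients. Constant noise remains adequate if you need only mean learning curves, retention rates or error sensitivities.

If you need noise estimates, inspect both group-averaged residual time courses around an abrupt onset. If constant noise predicts both, keep it. If variance rises while autocovariance falls, fit varying execution noise. If both rise, fit varying planning noise, trying both fast-state and error scaling.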